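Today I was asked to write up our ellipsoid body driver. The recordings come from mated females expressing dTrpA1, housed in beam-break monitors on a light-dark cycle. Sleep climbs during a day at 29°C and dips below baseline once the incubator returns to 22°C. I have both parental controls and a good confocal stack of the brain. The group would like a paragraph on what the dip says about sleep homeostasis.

A trace like this can arise in two ways. Extra sleep may lower sleep pressure. Alternatively, heat activates every cell carrying dTrpA1, with brain neurons producing sleep and ventral nerve cord neurons independently producing a later dip. Parental controls look the same either way, and my stack omits the cord.

So the paragraph waits for a tsh-Gal80 cross. I'll first compare GFP in brain and cord at identical settings, because I need the cord dark and the ellipsoid body cells still labelled. Then I'll rerun mated females on the same lighting and temperatures, including every parental control with and without Gal80.

Each phase gets its own effect, which is the experimental change from baseline minus the control change. I'll test the influence of Gal80 on each.

If the climb keeps its size and the dip goes, I'll write that the dip requires tsh-expressing cells, probably in the cord. If both stay, I'll call homeostasis possible. If both go, I can't credit the brain alone. This split has been shown only narrowly, and our dip may yet be real rebound.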